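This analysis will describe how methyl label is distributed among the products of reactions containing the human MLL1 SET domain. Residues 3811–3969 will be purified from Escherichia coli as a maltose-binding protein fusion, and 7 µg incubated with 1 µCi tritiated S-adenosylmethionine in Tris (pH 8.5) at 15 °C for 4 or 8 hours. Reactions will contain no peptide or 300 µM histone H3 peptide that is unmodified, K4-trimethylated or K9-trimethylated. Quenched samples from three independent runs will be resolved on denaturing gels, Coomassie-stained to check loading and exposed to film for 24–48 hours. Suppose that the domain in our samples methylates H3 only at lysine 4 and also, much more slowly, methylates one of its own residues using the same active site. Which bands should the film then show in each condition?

The two reactions share an active site and a small pool of label. Your 7 µg of roughly 60 kDa fusion is about 120 pmol, whereas 1 µCi of undiluted S-adenosylmethionine is roughly 12–70 pmol. A good peptide substrate at 300 µM will therefore both occupy the site and consume cofactor before much self-methylation occurs.

The K4-trimethylated peptide could inhibit without accepting label, but it is a poor fit for this lysine channel and consumes no cofactor, so any reduction should be modest. A contaminating E. coli methyltransferase is also unlikely to matter, since it would have to both copurify and recognise the fusion. Suppression specifically by K4-methylatable peptides would argue further against it.

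With no peptide, expect one band near 60 kDa, aligned with the Coomassie-stained fusion. With unmodified peptide, expect a strong peptide band near the gel bottom and a much weaker or absent fusion band. The K9-trimethylated peptide should give the same pattern, because K4 remains free. With K4-trimethylated peptide, expect no peptide band and a fusion band close to its no-peptide intensity. Self-labelling should increase from 4 to 8 hours in the lanes lacking a usable substrate, while peptide labelling may already have levelled off.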